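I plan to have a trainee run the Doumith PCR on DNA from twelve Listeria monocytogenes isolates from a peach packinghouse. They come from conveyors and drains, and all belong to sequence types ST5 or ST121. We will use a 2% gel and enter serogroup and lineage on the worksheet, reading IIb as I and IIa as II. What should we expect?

Inferring descent from a band can mislead when unfamiliar relatives share the gene and get counted with the usual carriers. Packinghouses can supply such relatives: some lineage III strains have ORF2819 and look like IIb members of lineage I. That is why a novel sequence type calls for placement by sequence.

The mistake requires an isolate whose ancestry is still open, however, and both your types are well established. ST5 belongs to lineage I and ST121 to lineage II. Expect IIb from the former and IIa from the latter. No new tree is needed, and your trainee can complete the worksheet in the usual way.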